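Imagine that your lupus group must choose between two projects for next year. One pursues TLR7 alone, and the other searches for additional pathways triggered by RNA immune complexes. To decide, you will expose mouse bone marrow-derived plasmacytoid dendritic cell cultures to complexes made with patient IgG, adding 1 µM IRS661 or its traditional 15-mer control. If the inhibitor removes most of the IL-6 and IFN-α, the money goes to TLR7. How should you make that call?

Ask yourself what "most" is a fraction of. You are dividing by the control wells, and that 15-mer provokes substantial IL-6, plus some interferon, before you add any complexes. With influenza or polyU it drives IL-6 higher, yet leaves the interferon response almost untouched, which is how it passes the customary check. If it inflates your denominator too, you could abandon the second project for no good reason.

So make your first experiment a test of the control. Take a scramble of IRS661, fully phosphorothioated, at the same 1 µM. We know it leaves both cytokines alone in virus-stimulated cultures from 129S7 mice. I cannot promise you that with immune complexes. Set it beside vehicle and the 15-mer, with and without complexes, and measure both cytokines at 24 hours.

You want it to look like vehicle everywhere. If it stimulates, choose another. If it suppresses, choose another or retest it and IRS661 at a lower dose. Commit the money only when you have measured inhibition against a control that passes.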